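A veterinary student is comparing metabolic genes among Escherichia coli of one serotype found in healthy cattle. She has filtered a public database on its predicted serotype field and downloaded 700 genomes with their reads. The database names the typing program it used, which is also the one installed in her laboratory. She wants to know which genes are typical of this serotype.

A stored serotype comes from a genome, an input format, a software version and settings. Sharing a program therefore does not guarantee sharing its answer, so rerun it locally. Related genomes carry similar alleles, so a processing difference can shift a whole group together. Sort conflicts by alternative serotype.

Antigen genes determine serotype, whereas a core genome label borrows the nearest reference's name and can conceal antigenic differences. Hence, build a tree of the disputed gene with confirmed references, and cluster the genomes. Relabel when both support the local call. The evidence comes from Salmonella, so measure the conflict rate here.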